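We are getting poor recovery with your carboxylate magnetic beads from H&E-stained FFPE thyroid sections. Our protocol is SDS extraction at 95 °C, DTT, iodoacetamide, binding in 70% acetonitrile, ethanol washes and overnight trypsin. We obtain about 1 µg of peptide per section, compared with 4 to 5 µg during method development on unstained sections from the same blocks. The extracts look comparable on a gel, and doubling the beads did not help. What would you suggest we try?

Try reducing and alkylating after the bead washes. Doing so in H&E lysate can cost most of the peptide, probably because of eosin, though the mechanism is unproven. Your checks argue against poor extraction or bead capacity.

Extract without DTT, bind, wash and resuspend in 50 mM ammonium bicarbonate. Reduce with 10 mM DTT at 50 °C, then alkylate with 20 mM iodoacetamide at room temperature in darkness, for 45 minutes each, and digest. Compare both orders on stained and unstained sections.

If yield stays low, run the binding supernatant and a hot SDS eluate of the digested beads on a gel.

1. Protein left on the beads suggests impaired digestion. Destain sections with 1% HCl in 70% ethanol, rinse well before extraction, and digest with Lys-C plus trypsin at pH 8.

2. Protein in the supernatant means poor binding. Adjust the extract to pH 7 to 8.5 and try 80% acetonitrile.

3. If both are clear, suspect retained peptides or assay interference. Elute again with 2% DMSO and sonication, and compare LC-MS signal.

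Failing that, use an SDS-compatible trapping column, or adjacent unstained sections with the H&E as a guide.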